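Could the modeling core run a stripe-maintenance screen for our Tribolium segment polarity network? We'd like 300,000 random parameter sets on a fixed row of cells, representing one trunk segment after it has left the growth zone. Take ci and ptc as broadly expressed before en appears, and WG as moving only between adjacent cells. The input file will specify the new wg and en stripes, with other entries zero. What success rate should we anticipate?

Ongoing segment addition is the usual objection to a fixed grid in beetles, but you are modeling a segment that has already been laid down. We paused instead over the difference between your description and your file, since two genes active in the tissue are silent in the input. A simulation must make up that shortfall as it runs, and self-reinforcing switches can be thrown irreversibly before it does.

In the fly model, this lets WG induce en while the repressor CN is still scarce, and success falls roughly sixfold, to below one percent. We can't transfer those numbers to your equations. We do suspect an underestimate for the same reason, which would make the beetle network look more fragile than it is.

We recommend starting the already expressed regulators at their own steady state. For each parameter set, we would isolate ci, CI, CN, ptc and PTC in a single cell, fix EN and HH at zero, and solve with a root finder from several guesses. Simply integrating is unreliable if the subnetwork oscillates. The solution would go into all cells outside the en stripe, including the wg cells. The en cells would stay at zero for these five species, provided that EN represses ci in your model too.

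To settle how much this matters in Tribolium, we would run your file and the revised start on identical parameter sets. If start-up is losing you patterns, the revised fraction should be higher, and we would send you both to report.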